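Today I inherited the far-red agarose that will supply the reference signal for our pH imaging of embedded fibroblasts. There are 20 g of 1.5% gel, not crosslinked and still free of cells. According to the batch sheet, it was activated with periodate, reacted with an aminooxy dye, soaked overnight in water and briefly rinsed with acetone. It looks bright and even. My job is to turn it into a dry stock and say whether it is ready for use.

Does bright mean labeled? Periodate activates only the chain ends, so there can be little attached dye, and a small unreacted residue could outshine it. After such a short wash, nearly all this signal could be mobile. More water is a poor remedy, since free dye can linger for weeks. I need to take the gel apart in DMSO, which disrupts its hydrogen bonds and probably frees the dye, and then recover the polymer with acetone.

I have 300 mg of dry agarose, which sets my volumes. I will save a sliver as a positive control, wrap the glassware in foil and find solvent-resistant filters.

First I will drain the gel and rinse it with 200 mL water, 300 mL acetone and 10 mL DMSO. Next it goes into 40 mL DMSO for about 90 minutes, until completely dissolved. I will add acetone until no more dense solid forms, filter, rinse with 200 mL acetone and leave the solid overnight in 400 mL acetone. I cannot say whether dissolving or soaking does more, so both stay. In the morning I will filter and rinse with 100 mL water followed by 200 mL acetone. After two days of air-drying, it can be sealed at 4 °C.

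A dark filtrate will not tell me what remains inside, so approval depends on fluorescence recovery after photobleaching. I will dissolve some stock in boiling water, cast at 1.5% and cover it with water. With the confocal focused 100 µm above the glass, I will take baselines, bleach several 10 µm spots and watch each for 500 seconds, extending one to 1–2 hours.

I will calculate R(t) = [I(t) − I₀]/[Ipre − I₀], with Ipre measured before bleaching and I₀ just after. My saved sliver should recover, while the stock should stay at zero within noise. If the stock recovers too, I will dissolve, precipitate and soak it again.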